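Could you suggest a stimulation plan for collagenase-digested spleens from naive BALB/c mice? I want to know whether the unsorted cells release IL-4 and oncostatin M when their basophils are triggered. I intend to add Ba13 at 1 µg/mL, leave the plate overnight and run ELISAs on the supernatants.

Include the anti-FcεRIα antibody MAR-1. In naive C57BL/6 lung digests, it induces IL-4, oncostatin M and LIF at 1 µg/mL, whereas that dose of Ba13 leaves them at control levels. Labs report differing results, and your strain and tissue differ too, so check in spleen.

Divide one digest among MAR-1 at 1 µg/mL, Ba13 at that dose and a higher one, and matched isotypes. Measure both your cytokines at 3 hours, when background in lung cultures is lower than at 24. Proceed with a condition that raises both above isotype.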